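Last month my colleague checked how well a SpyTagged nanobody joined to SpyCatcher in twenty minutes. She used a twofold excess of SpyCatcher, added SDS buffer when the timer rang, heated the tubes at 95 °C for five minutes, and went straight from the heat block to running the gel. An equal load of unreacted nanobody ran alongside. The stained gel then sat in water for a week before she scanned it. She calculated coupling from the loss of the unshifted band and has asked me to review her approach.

Her approach is sound. Coupling can be overestimated when boiled samples wait with both unreacted partners in the tube, because conjugate may keep forming even after heating in SDS. She ran her samples immediately, however, and the week of waiting came after electrophoresis had pulled the partners into separate bands. They could no longer meet. She should calculate 1 − U/U0 as planned, where U is the unshifted nanobody intensity and U0 is that of the reference, and report it as coupling at twenty minutes.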